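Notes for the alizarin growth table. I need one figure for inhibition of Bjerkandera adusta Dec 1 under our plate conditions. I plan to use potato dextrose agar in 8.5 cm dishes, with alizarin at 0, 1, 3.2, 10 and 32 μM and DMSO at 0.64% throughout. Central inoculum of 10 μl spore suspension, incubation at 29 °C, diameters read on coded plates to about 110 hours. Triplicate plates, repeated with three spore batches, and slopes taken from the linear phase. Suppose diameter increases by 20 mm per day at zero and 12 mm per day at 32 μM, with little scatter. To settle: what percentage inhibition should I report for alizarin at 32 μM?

What I am measuring is the advance of the colony edge across the agar. Taking slopes separates that from germination lag and the size of the inoculum drop, so I need to ask what else could slow the edge, or make it seem slower.

DMSO can affect fungal growth, and 0.64% might have a small effect. But it is present at the same concentration on every plate, including the zero. If alizarin did nothing, I would see about 20 mm per day throughout, with any solvent effect already included. To account for the missing 8 mm per day, DMSO would have to interact strongly with alizarin, which seems unlikely at this level and would in any case be part of the stated plate conditions.

I also wonder about the control running out of room. At 20 mm per day, it would cover an 85 mm dish in a little over four days plus the lag, so the last reading could be near the wall. That would flatten the control slope and understate inhibition if I included it, but fitting only the linear phase deals with this and leaves several days of usable growth.

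Finally, this fungus can transform anthraquinone dyes, so the alizarin concentration may fall near the colony. Substantial loss at the growing edge should show as accelerating growth, whereas I am supposing a well-defined linear slope. Even with some loss, the figure remains valid for the concentration I put in the plates.

The calculation stands as (20 − 12)/20 × 100. I will report 40% inhibition of colony diameter growth rate at a nominal 32 μM alizarin, relative to the 0.64% DMSO control, on potato dextrose agar at 29 °C.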